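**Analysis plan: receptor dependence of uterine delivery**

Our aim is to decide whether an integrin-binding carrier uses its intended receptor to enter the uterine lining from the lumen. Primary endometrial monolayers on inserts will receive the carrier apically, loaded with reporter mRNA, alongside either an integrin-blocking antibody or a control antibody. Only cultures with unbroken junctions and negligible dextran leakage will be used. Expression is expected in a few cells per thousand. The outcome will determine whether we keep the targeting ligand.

**Endpoint.** The antibody effect will be estimated among cells integrated in the monolayer. Even sealed cultures can bear unpolarized surface cells that display normally basolateral integrins. Blocking uptake into those cells could lower a whole-culture or top-layer count and falsely suggest a luminal route.

**Scoring.** Fields chosen in advance will be sectioned confocally from the membrane to above the highest cell, at intervals of at most 1 µm. Nuclear, ZO-1 and E-cadherin signals will define the sheet before the reporter is displayed. In both orthogonal planes, each positive will be classed as joining the junctional belt, lying over it or uncertain.

**Comparison.** For each donor, we will calculate integrated positives over all integrated cells in each arm, then the blocked-to-control ratio. Sampling will target at least 100 integrated control positives. Overlying cells will have their own ratio, and uncertain cells will enter a sensitivity analysis.

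**Decision.** A reduction among integrated cells supports keeping the ligand. A reduction confined to overlying cells remains unresolved until we assess whether they were expelled after uptake, using earlier harvests, apical rinses and overlying cell counts from carrier-free inserts.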